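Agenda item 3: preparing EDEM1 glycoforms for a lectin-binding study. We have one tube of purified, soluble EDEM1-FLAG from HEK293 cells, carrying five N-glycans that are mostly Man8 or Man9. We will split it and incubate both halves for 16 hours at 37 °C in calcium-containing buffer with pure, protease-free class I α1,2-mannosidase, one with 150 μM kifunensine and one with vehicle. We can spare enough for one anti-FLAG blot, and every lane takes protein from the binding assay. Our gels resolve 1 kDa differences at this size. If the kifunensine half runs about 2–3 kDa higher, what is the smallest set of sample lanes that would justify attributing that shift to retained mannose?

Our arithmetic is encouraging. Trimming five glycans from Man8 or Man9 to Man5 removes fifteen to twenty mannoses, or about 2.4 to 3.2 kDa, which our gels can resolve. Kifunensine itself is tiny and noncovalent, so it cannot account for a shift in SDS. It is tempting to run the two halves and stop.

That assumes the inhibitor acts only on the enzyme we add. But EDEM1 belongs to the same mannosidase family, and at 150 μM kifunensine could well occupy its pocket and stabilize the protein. That possibility does not establish a second source for the shift, however. Any stabilized fold is lost on boiling in SDS, so binding matters only if it leaves a covalent difference between the halves. What in these tubes could make one? EDEM1 might trim its own glycans, and the drug might stop it, but the difference would still be mannose.

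A difference in the polypeptide would need something to cut or modify it. Both halves come from one purified stock, so whatever processing the cells performed was finished before the split and is shared equally. The enzyme we add is pure and protease-free, and buffer, time and temperature are identical. We therefore have a defined reaction that removes mannose, its known inhibitor as the only variable, and a shift of the predicted direction and size. Deglycosylated lanes would spend binding-assay protein on an alternative that nothing here points to.

We will run two sample lanes, the kifunensine half beside the vehicle half. If the kifunensine half runs about 2–3 kDa higher, we are justified in attributing the shift to retained mannose.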